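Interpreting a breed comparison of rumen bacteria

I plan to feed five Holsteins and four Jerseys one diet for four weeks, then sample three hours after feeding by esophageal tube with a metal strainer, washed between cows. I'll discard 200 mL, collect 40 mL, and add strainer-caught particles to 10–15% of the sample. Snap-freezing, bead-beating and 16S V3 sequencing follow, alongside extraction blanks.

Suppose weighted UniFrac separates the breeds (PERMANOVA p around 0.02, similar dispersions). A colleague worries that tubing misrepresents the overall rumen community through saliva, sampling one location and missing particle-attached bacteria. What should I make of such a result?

Three hours after feeding, a rumen bacterium is fermenting in warm, anoxic surroundings, either swimming free or attached to feed. Contractions stir it roughly once or twice a minute, and saliva arrives continually. When the tube draws it up, it may meet extra saliva, but most of that leaves with the discarded 200 mL. The remainder can alter pH, yet adds few cells beside the roughly ten billion per millilitre in rumen contents. Dilution leaves proportions unchanged, and oral bacteria would have to form an appreciable, breed-dependent share to drive weighted UniFrac.

A bacterium attached to fibre is more likely to be stopped at the strainer. This would matter in a fluid-only sample, because attached cells form most of the rumen population. Here, however, the particles are added back and bead-beating releases their DNA. At 10–15% solids, this group may still be underweighted, but similarly in every cow. Likewise, the tube reaches only one location, but mixing limits regional differences. Variable placement should mainly add scatter, and would have to differ consistently between breeds to create separation. Body size could shift placement somewhat, but probably too little to dominate samples containing both phases.

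During collection, the cell experiences a few minutes of air and cooling. A strict anaerobe may stop growing or die, but its DNA remains, and there is too little time for appreciable differential growth before freezing. The sequenced community therefore closely reflects the one withdrawn.

The result is reasonably read as a real difference in rumen bacterial composition between these Holsteins and Jerseys, on this diet and at this time after feeding. Similar dispersions support a shift in composition rather than unequal variability. The exact proportions may differ from those of the whole rumen, but the colleague's concerns are unlikely to explain the breed separation.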